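# Heat-sensitive yeast mutants that grow on a hotter plate

## A mutant can fail at 35°C yet grow at 37°C

A temperature-sensitive mutant does not always get sicker as the temperature rises. In budding yeast deleted for the redundant genes BOI1 and BOI2, some plasmid-borne mutants of full-length BOI1 grow on plates at 26°C, fail at 35°C and grow quite well at 37°C.

The usual screen compares 26°C with 37°C, assuming that the hotter plate catches anything a milder one would. It would discard these alleles as healthy. Raising the temperature from 35°C to 37°C to tighten a suppressor selection would also backfire, because the unsuppressed mutant grows.

One possible reason is that the rise in the membrane lipid PI(4,5)P2 at 37°C compensates for mutations in Boi1's lipid-binding PH domain. Another heat response, such as chaperone induction, could be responsible instead.

## Isolating and using boi1 alleles

Carry mutagenized BOI1 on a centromeric plasmid and shuffle out the covering wild-type copy at 26°C. For BOI1, this yields conditional alleles where chromosomal integration does not. Keep them on the plasmid, since attempts to integrate them fail.

A workable screen is to replica plate at 26°C and 35°C and score after two days. Keep colonies that grow at 26°C and fail at 35°C, even if they grow at 37°C. Test suppressors at 35°C beside an empty-vector control, because a plate that runs warm could mimic rescue.

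## Comparing 35°C with 37°C

For a new allele or construct, spot identical serial dilutions of the mutant and its parent on matched plates, and incubate them for two days at measured temperatures of 35°C and 37°C. The reversal is present if the mutant grows clearly better at 37°C than at 35°C while the parent grows well at both.

## Where 37°C still works

The reversal depends on the construct. A point mutant that grows at 37°C as full-length Boi1 fails at both temperatures when only the PH domain is expressed. The reversal occurs in the BY4741/2 background and isn't established for other backgrounds, other genes or chromosomal alleles. Growth above 37°C isn't established either.

Conventional 37°C screening does yield mutants, even for the close paralog BOI2, although it cannot reveal alleles that grow there. It remains a reasonable start for other genes when any usable allele will do. For full-length BOI1, grow cells at 26°C and use 35°C as the default restrictive temperature. For any gene, use a temperature at which you have seen the mutant fail, and do not assume that hotter is stricter.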